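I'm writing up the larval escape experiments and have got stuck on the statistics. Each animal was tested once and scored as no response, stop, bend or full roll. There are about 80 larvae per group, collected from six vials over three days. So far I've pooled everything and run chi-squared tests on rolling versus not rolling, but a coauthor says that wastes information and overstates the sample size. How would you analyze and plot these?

I'd use an ordinal mixed model, which addresses both of your coauthor's reasonable objections. It keeps all four outcomes and allows for larvae from the same vial resembling each other. You still have 80 observations per group, but they carry less information than 80 independent ones.

Order the scores as no response, stop, bend and roll, and fit a cumulative logit model with group and day as fixed effects and vial as a random effect. In R's ordinal package, that is clmm(score ~ group + day + (1 | vial), data = d), with score as an ordered factor and a unique label for every vial. Day is fixed because three levels are too few to estimate a variance well. Report odds ratios for a stronger response with 95% intervals, using Holm correction for multiple planned comparisons. Groups must have overlapped in testing days for you to separate group from day.

The model assumes that the categories form a real progression and that group shifts the odds similarly at each cutoff. Check by comparing estimates for any response, at least a bend, and rolling. If they differ markedly, for example because larvae bend normally but fail to roll, report those three binary mixed models. If stopping is a distinct behavior rather than a weaker escape, use a multinomial model. If rolling was your planned endpoint, keep it primary, reanalyzed with vial included.

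With so few vials, I'd also compare the rolling proportions per vial, accounting for day. This is a good fallback if the model won't converge, and if the two analyses disagree, be cautious about the claim.

For the figure, show one stacked bar of proportions per group, shaded from light to dark with rolling at the bottom. Beside it, plot the rolling fraction for each vial as a dot colored by day, with the group estimate and interval. Give the numbers of larvae, vials and days in the legend.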